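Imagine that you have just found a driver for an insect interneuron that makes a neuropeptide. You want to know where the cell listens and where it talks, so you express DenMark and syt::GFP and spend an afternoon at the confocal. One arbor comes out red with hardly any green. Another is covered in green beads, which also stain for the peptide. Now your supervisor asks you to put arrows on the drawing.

You can draw an arrow into the red arbor, but put a question mark on the arrow out. Peptides travel in dense-core vesicles, classical transmitters sit in small clear ones, and syt::GFP can mostly follow the first kind. Don't the green beads prove that the reporter works? They show that it works where peptide is plentiful. They cannot tell you whether it would find a small clear-vesicle synapse.

So begin by tracing single-cell clones with a membrane marker, because two overlapping cells can look like one branch doing both jobs.

Then comes the step that matters most. Bring in nsyb::GFP, and compare it, region by region, with syt::GFP, peptide and your dendritic marker. DenMark or Dscam17.1::GFP will do, while GFP::shal2 can overlook thin twigs.

Now judge input, synaptic output and peptide release separately. Dendritic label plus nsyb::GFP without peptide suggests that the branch listens and talks through synapses. If everything is present, it probably releases peptide too. Peptide-filled beads without dendritic label suggest peptide release, often without synapses. Dendritic label by itself suggests input, provided you tried both vesicle reporters. A faint, even glow down the main neurite is probably transport.

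Take doubtful regions to serial-section immunogold electron microscopy. You can try an active-zone reporter first, though it is unvalidated here. In your sections, demand clustered clear vesicles or a dense bar facing a postsynaptic thickening, since classic T-bars may be rare. Look between the beads as well, or you could miss a sizable minority of synapses. If your antibody fails, express a peptide with a reliable antibody, making sure you can distinguish its native projections. To catch exocytosis, use 0.4% tannic acid for 30 minutes before fixing.

Finally, keep your claim modest. Peptide labeling misses many profiles, so a few synapses establish output without measuring its share. These reporter preferences are inferred from one cell class, and plenty of neurons appear cleanly polarized. Test yours before finishing the drawing.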